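Seeing enzyme-coated particles lose activity, a hurried chemist might declare the enzyme ruined. But when it is held by a reversible peptide anchor and only lightly crosslinked, it can simply slip into the surrounding solution, still working. Testing both liquid and particles tells the two fates apart.

A disappointing harvest from cultured cells invites a similar mistake. Some producer cells cling so feebly that a rinse probably unsettles them, although this doesn't explain every fall in yield. Both cases require asking whether the material is still there before asking how well it performs.

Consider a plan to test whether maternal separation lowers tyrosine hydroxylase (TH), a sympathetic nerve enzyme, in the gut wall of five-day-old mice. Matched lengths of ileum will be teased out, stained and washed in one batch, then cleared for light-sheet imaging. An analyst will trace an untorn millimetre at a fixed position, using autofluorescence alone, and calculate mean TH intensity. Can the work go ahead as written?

Like the particles and the culture vessel, this tissue carries much of its signal in a detachable covering. The outer muscle can be shed during preparation together with its nerve network, the myenteric plexus. What remains may look untorn, with scarcely a hint in micrographs. Its mean will probably be low, suggesting suppressed enzyme where the nerves have actually been removed. Tracing with TH hidden brings an additional, opposite risk, because brilliant axon bundles from the mesentery can lie unnoticed inside the outline.

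The fixed position should give way to a verified one. Have the analyst, unaware of group, first model the whole segment's surface in 3D from both channels and inspect it for missing muscle. The region must contain complete myenteric and submucosal plexuses, and a segment with no such region is discarded. With TH showing, the analyst should then clip away incoming bundles, mucosa and lumen before taking the mean.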